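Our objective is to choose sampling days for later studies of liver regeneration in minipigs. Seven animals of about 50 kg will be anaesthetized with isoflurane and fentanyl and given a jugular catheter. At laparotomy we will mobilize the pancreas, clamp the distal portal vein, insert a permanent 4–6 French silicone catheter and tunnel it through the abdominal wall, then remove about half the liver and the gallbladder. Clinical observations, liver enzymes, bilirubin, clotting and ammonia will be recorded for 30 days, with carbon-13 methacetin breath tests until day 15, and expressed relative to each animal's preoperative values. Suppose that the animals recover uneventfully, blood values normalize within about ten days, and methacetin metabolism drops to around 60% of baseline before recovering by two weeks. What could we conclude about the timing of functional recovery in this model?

The straightforward reading would be that resection reduces methacetin metabolism by about 40%, and that this function returns by two weeks, a few days after routine blood values normalize.

Mobilizing the pancreas could cause pancreatitis, and because systemic inflammation suppresses cytochrome P450 activity, this might deepen or prolong the fall. To shift recovery by days, however, it would have to be a substantial, sustained illness, which should show as poor appetite, abdominal pain, vomiting or fever. That does not fit an uneventful recovery. Brief irritation from handling would merge with the general effects of surgery in the first few days, and later studies using this operation would share it.

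The reading therefore holds: in this model, function measured by methacetin recovers within about two weeks, and normal blood values at day 10 need not mean that recovery is complete. Later studies should sample before surgery, closely through the first week (for example, days 1, 3, 5 and 7), and on days 10 and 14, with day 30 as a late reference.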